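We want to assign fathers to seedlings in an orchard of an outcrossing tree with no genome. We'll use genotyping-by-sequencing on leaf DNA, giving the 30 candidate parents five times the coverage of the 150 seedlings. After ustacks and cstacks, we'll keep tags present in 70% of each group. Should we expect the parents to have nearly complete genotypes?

You are assuming that the best-measured samples will pass most easily through a merging program. But more measurements also mean more stray errors, and a program may mistake that variety for ambiguity.

Whether or not that is the reason, cstacks can quietly discard most shared tags, especially deeply sequenced ones. Your parents could therefore be the samples that push good tags below the cutoff. The surviving table might look complete while holding too few markers to separate related fathers.

Alongside cstacks, pool all the consensus sequences, named by sample, and put them through ustacks again with `-m 1 -M 2 -N 4`. Apply your presence rule and compare yields to see whether your tree is affected. Then collapse tags with 98% identity or more before aligning reads, so that a heterozygous father isn't scored as homozygous at two separate loci.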